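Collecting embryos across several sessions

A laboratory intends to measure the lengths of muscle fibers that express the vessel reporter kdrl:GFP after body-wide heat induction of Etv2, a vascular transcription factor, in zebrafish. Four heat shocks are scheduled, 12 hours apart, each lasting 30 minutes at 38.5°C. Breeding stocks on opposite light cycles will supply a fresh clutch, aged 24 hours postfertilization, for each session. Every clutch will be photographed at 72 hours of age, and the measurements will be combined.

Green fibers arise in these embryos when a burst of Etv2 switches on vessel genes in young skeletal muscle. Only some fibers respond. Their ability to do so declines between 22 and 30 hours postfertilization and then ends, so the result depends on each embryo's age and its own history of induction.

That history becomes a problem when the same embryos of this line are induced four times at 12-hour intervals. They then have no reporter-positive fibers at 72 hours, whereas embryos induced once do. Here, however, each session takes a fresh clutch. The bath is used four times, but every animal receives one pulse at 24 hours, which is the standard treatment. The schedule can stand as written.

The work follows the usual steps.

1. Record the fertilization time of each clutch and raise it at 28.5°C in its own labeled dish.
2. At 24 hours, heat the clutch at 38.5°C for 30 minutes. Siblings without the inducible gene go through the same bath as the ordinary negative control.
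3. Return the embryos to 28.5°C. Leave signaling by the growth factor VEGF undisturbed, because converted cells need it to survive and mature.
4. At 72 hours, anesthetize and mount the embryos, and photograph the same trunk region with the same settings. Every clutch will have had 48 hours to recover.
5. Identify reporter-positive cells outside the native vessels and measure their lengths, noting which have lost their muscle shape. Some damage to native vessel sprouts is normal after even one body-wide pulse.
6. Summarize the lengths for each embryo, retaining clutch as a grouping factor in the analysis.

The four sessions provide four replicates of the same single-pulse experiment, matched for age at induction and at imaging. Run all four and combine the measurements as planned.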